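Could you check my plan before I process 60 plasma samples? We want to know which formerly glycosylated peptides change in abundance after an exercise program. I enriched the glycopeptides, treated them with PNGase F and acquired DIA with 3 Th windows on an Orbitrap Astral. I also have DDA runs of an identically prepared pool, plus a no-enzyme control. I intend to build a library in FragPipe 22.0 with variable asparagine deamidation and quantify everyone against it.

Build the DDA library as you planned, using a standard peptide workflow. PNGase F has removed the glycans and converted each formerly occupied asparagine to aspartate. That 0.984 Da shift is ordinary deamidation, which has a UniMod identifier and exports normally.

The identifier matters when glycans remain attached. FragPipe 22.0's default glyco-N-DIA workflow discards compositions without one at export, which can cost nearly half the identifications, however many runs or candidate glycans you add. For those samples, searching narrow-window DIA directly in Byonic, with precursors computed from MS1, goes much deeper than DIA-Umpire or treating DIA as DDA in MSFragger. Your peptides have no glycans left to lose.

Search the pool, filter to a 1% false discovery rate and export the library. Quantify all 60 samples, keeping peptides deamidated within an N-glycosylation consensus motif. Flag any that are similarly abundant in the no-enzyme control, since spontaneous deamidation gives the same shift. Then normalize and compare abundances, remembering that a change can reflect either protein level or site occupancy.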